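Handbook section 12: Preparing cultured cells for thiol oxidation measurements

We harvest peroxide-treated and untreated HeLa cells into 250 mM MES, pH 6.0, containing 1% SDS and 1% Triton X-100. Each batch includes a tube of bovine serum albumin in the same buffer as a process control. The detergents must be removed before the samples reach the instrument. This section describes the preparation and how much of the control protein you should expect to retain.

Most newcomers would first titrate the lysate to pH 8, since instructions for SP3 cleanup on carboxylate magnetic beads usually specify neutral or basic conditions. Skip that adjustment. Protein binds efficiently from this buffer, and even the albumin control should leave less than a tenth behind. Native albumin's tolerance of ethanol says little about denatured albumin, which probably aggregates onto the beads despite both being negatively charged.

1. Include 100 mM N-ethylmaleimide at lysis, except in total-thiol controls. It blocks free thiols and is compatible with the cleanup.
2. Shear the DNA, because it interferes with capture, and then hold the tubes at 55 °C for 30 minutes to denature and alkylate the protein.
3. Add 40 µl of 50 µg/µl beads to 200 µl of sample containing 200 µg of protein. Mix for five minutes to disperse them. Staying at pH 6.0 limits artificial oxidation.
4. Pipette in 400 µl of absolute ethanol and shake for five minutes. Measure carefully, since the resulting 63% ethanol is what drives binding.
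5. Leave the tubes on the magnet for two minutes, and retain the supernatant so that capture can be checked.
6. Wash twice in 80% ethanol to clear detergent and excess reagent.
7. Digest the bound protein in 50 mM HEPES, pH 7.7, using trypsin and Lys-C, each at 1:100 by mass. Together they miss fewer sites than trypsin alone. Pool the digest with a second elution.
8. Calculate unbound fraction = supernatant concentration × supernatant volume ÷ input mass. Use matrix-matched standards, because detergent and ethanol distort weak signals. For values well beyond 10–20%, review the blank, ethanol, beads and shearing first.
9. Record peptide yield on its own line. It includes later losses and may be around 50% in a sound batch.

Compatibility is not established for more acidic buffers, very dilute lysates or unusual proteins, so pilot those using step 8.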